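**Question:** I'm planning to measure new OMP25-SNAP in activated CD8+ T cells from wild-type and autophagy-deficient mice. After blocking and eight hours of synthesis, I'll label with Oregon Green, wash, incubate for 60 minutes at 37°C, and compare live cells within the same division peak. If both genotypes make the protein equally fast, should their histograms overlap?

**Best answer:** The usual objection would be unequal dilution through proliferation, but you're comparing cells that have divided equally often.

Your groups do differ in their ability to destroy what you're measuring, and they get extra time to do it. When disposal is blocked, material lingers and looks like greater output, while active disposal conceals output. Something similar probably happens at repaired DNA breaks in yeast, where the mark on new histones shows a clear rise only if its erasing enzymes are inhibited.

Your eraser is mitophagy. During that warm hour, a subset of wild-type cells will lose green signal, while the deficient cells will retain more. Expect a dimmer tail in the wild type, which you could misread as evidence that losing autophagy boosts synthesis.

Take your synthesis measurement before any rest. Give two or three cold washes, keep the tubes on ice and run them immediately, remembering that even this value includes earlier turnover. Then use the 37°C incubation as a degradation chase, sampling at 30, 60 and 120 minutes with and without 20 nM bafilomycin A. The drug should move wild-type retention toward that of the deficient cells.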